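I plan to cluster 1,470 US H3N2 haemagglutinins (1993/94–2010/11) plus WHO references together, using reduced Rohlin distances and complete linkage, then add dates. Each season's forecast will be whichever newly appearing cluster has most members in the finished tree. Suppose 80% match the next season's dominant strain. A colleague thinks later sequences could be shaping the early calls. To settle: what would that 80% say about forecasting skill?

Adding dates afterwards keeps them out of the distance calculation, but what matters is whether each call could have been made with the sequences available that season.

Your colleague's concern applies first to the cluster boundaries. Complete linkage depends on the most distant members of each group, so later sequences can change the merges and where you cut the tree. A few early variants might stand apart only because their descendants eventually gather around them. WHO references chosen later could add to this. For well separated lineages the effect may be modest, but borderline newcomers are the ones a forecast depends on.

The larger problem is choosing the cluster with most members in the finished tree. That count includes the season you are predicting. Suppose two new clusters have three and ten sequences at forecast time, and the first gains 150 the following winter. Your rule picks the first precisely because it went on to dominate. Even with perfectly stable boundaries, this could produce most of your hits in seasons with competing candidates.

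So the 80% would show that the clusters track strain succession in retrospect, but it would not establish forecasting skill. To measure that, rebuild the tree at each February vaccine decision using only sequences and references available by then, allowing for submission delays. Choose the cut and count members from those data alone, with the matching rule fixed beforehand. Then compare the calls with simply predicting that the current dominant strain persists. I would expect the score to fall, though only that rerun can show how far.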